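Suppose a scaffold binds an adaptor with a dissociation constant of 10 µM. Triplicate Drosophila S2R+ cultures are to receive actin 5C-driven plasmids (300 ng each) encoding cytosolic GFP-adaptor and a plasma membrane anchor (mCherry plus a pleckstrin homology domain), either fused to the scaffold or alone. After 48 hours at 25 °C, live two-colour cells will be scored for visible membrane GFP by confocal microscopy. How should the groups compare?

The anchored scaffold should draw GFP to the plasma membrane, while the anchor alone should leave it diffuse. Could 10 µM binding be too weak to show above free GFP? It would be if the scaffold were well below micromolar, but actin 5C-driven transient expression plausibly gives several micromolar or more. As a rough estimate, 3 to 10 µM free scaffold would bind a quarter to half of the adaptor. That fraction sits in an optical rim occupying roughly 15% of the cell's volume, making it a few times brighter than the cytosol. Expect visible membrane GFP with the scaffold, clearest in mCherry-bright cells, and essentially none in the controls.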